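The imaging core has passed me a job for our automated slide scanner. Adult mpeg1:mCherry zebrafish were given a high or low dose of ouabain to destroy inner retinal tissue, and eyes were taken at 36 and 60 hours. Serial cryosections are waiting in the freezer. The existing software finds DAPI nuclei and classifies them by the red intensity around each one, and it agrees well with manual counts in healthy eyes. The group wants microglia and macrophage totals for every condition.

My first concern is what the classifier is allowed to see. Essentially all leukocytes in healthy retina are mCherry-positive, so passing that validation tells me little about these lesions. At 36 and 60 hours, many apparent macrophages will lack the reporter, and a scanner will miss them just as a person would. Lowering the threshold risks admitting photoreceptor autofluorescence. I need to classify on L-plastin alone.

1. I will take three or four non-adjacent 5 µm sections per fish. They get 30 minutes in 20% goat serum, titrated rabbit anti-zebrafish L-plastin overnight, a far-red secondary for an hour, and DAPI.
2. I will mask the inner retina from the outer nuclear layer's base to the ganglion cell layer's base, using the boundary of dense DAPI wherever the latter has disappeared.
3. The software must accept any intact nucleus wrapped in L-plastin signal. There will be no mCherry filter, including a double-positive rule. It must reject swallowed pyknotic nuclei, which I will check by hand in lesioned sections.
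4. The output will be 100 × accepted cells / µm of length along the outer nuclear layer's base, averaged per fish. The default area measure would be distorted by swollen or thinned tissue.
5. For every dose and time, I will scan adjacent sections stained for Mpx and with H&E, because L-plastin is not specific to macrophages. Sparse neutrophils and a predominance of irregular, vacuolated cells with ingested material will justify calling the total approximately microglia plus macrophages. Failing that, I will deduct the neutrophil density or label it total leukocytes.
6. Only then will I read the red channel, exporting 1 − (double-positive cells / L-plastin-positive cells) for each condition.

That last column matters because the evidence is limited and supplies no figure for the loss. It will show what the old classifier would have overlooked, although it cannot tell me which cells were recruited.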